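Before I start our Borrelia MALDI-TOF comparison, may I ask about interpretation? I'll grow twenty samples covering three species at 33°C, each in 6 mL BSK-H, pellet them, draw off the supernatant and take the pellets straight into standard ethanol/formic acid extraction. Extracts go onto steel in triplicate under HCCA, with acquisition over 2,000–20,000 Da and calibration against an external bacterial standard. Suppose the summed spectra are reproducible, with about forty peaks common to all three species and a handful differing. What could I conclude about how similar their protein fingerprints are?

If I imagine this comparison proving wrong despite good calibration and tight triplicates, I need something that enters every sample equally. The calibrant checks the mass axis and the triplicates check spotting, but neither tells me whether a peak came from Borrelia. Working backwards, I reach the pellet going into extraction unwashed.

BSK-H is extremely rich, with tens of grams of albumin per litre, peptide digests and usually rabbit serum. As a rough estimate, 10 to 20 µL left around a pellet carries 0.5 to 1 mg of medium protein, while a few hundred million thin spirochaetes supply perhaps tens of micrograms. Medium would only need to rival the bacterial material to matter, and here it probably exceeds it.

Would the ethanol step rescue me? It removes salts and some small peptides, but precipitates medium proteins along with the cells. Intact, singly charged albumin lies above the acquisition window, but its fragments, multiply charged ions and smaller serum proteins can fall inside it. They would give reproducible shared peaks and suppress bacterial ones. Related Borrelia species do share ribosomal protein masses, so some of the forty may be real, but I cannot tell which. Even the differing peaks could reflect unequal cell yield and suppression.

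I therefore couldn't conclude that the fingerprints are highly similar, because much of the common pattern is likely to be BSK-H. I would wash the pellets two or three times in PBS, spinning hard enough to recover the spirochaetes, and rinse briefly with water before extraction. I would also incubate uninoculated medium from the same lot and process it both with and without washing. After excluding medium peaks, I would compare what remains, accepting species markers only when they hold across that species' isolates. I expect the species to look more distinct once that is done.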